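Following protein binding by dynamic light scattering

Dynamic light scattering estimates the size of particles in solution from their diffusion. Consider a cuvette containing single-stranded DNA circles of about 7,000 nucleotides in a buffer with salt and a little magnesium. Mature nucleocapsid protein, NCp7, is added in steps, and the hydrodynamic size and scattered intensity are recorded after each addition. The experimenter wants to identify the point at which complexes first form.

Look for a decrease in size. It seems natural to wait for the particles to grow, but free single-stranded DNA is an open coil, and NCp7 pulls its segments together. Expect the apparent size to fall by roughly a third. Later growth reflects fusion of compact particles, so taking it as the start of binding overestimates the protein required.

Multiply the DNA concentration in ng/µL by three to estimate µM nucleotide. Space the additions closely up to and through one protein per 8–10 nucleotides, where compaction should be greatest. Keep the DNA as dilute as the instrument permits, since the same ratio can give single particles in a dilute sample and aggregates in a concentrated one. Excess protein, low salt, omitted magnesium, linear DNA and long waits also encourage fusion.

Check by repeating with both partners diluted, which should suppress the growth. On native agarose, the compact complexes should run ahead of free DNA, while aggregates trail or remain in the well. The migration distance must be measured, because the scattering size does not supply it.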